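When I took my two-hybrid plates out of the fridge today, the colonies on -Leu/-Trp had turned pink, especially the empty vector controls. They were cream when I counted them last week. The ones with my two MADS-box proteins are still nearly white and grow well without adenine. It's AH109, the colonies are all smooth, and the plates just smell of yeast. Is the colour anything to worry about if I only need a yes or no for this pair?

No, the colour is normal for AH109, and it agrees with your result. The strain is an ade2 mutant that relies on its GAL4-driven ADE2 reporter to make adenine. When the reporter is off and the adenine in the plate runs low, an intermediate in the pathway accumulates and forms a red pigment. This keeps developing in the fridge, so cream colonies often look pink a week later.

Your empty vector controls are pinkest because nothing is switching on ADE2. The colonies carrying both MADS-box proteins stay nearly white because the reporter is active, which is also why they grow without adenine. Smooth colonies with an ordinary yeast smell give no reason to suspect contamination, and last week's counts still stand.

For your yes or no, go by growth on the selective plates. The one control that matters is the bait with empty prey vector, because some MADS-box proteins have a C-terminal activation domain and turn on the reporters by themselves. If that combination and the prey with empty bait vector both fail to grow without adenine, your answer is yes and there is nothing to repeat.

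If your controls were only the two empty vectors together, spot those two combinations beside the pair on -Leu/-Trp and -Leu/-Trp/-His/-Ade, using about 5 µl at an OD600 of 0.1, and read them after three to five days at 30 °C. Should the bait grow without its partner, swap the proteins between vectors, or trim its C-terminal region while keeping the K domain intact for dimerization.

The pink colonies are fine to use, and sealed plates keep for about a month at 4 °C. Restreak them before another assay so that you start with fresh cells. Extra adenine in the -Leu/-Trp medium, up to about 100 mg/l, will suppress the colour if you prefer, but rinse those cells in water before spotting so that carryover doesn't give faint background growth.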